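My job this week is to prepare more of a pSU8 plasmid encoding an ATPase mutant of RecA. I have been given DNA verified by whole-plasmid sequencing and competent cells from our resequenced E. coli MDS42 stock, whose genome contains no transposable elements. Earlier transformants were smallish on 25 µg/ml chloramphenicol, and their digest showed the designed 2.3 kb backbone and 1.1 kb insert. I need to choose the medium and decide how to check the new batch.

A burdensome insert in pSU8 makes me think of dropping to 10 µg/ml, because routine chloramphenicol can select for IS10 upstream of cat, enlarging the backbone by 1.3 kb. But that requires a source of IS10. This host has been verified by sequencing to lack it, and the incoming plasmid is clean, so that reason for lowering the dose is absent.

I will use the normal 25 µg/ml, grow a fresh colony overnight, and do my usual digest and insert sequencing, since an awkward gene can still acquire deletions.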